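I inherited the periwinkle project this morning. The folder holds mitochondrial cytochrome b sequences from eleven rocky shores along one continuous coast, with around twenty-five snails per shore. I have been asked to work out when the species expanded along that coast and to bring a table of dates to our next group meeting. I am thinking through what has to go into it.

Successive expansions can leave two nonzero peaks in pairwise differences, and chance decides which dominates on each shore. A single spatial expansion fit could pass everywhere while τ jumps between those peaks, filling my table with conflicting ages for one history.

So I'll view every fitted curve against its histogram, pool the coast, and see whether the pooled peaks repeat on separate shores. If two do, I'll simulate one expansion versus two before dating either, and I won't average. Old subdivision could fool me, so those dates stay provisional pending nuclear markers.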